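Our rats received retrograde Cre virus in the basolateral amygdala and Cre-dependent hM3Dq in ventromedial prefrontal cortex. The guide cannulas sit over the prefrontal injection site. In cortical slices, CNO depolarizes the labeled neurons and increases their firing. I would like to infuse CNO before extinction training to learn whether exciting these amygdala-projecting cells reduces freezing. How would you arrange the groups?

The usual approach treats hM3Dq as excitatory, which can fail when CNO is delivered to axon terminals, where it may reduce release. Labs report mixed results there, so terminal infusions call for checking evoked currents first. Your cannulas, however, deliver CNO to the cell bodies, and you have confirmed that those fire more.

Go ahead as planned. Cross hM3Dq or control virus with CNO or vehicle, test the interaction on freezing, and measure locomotion. Describe the manipulation as activating amygdala-projecting neurons, since their collaterals may also contribute.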